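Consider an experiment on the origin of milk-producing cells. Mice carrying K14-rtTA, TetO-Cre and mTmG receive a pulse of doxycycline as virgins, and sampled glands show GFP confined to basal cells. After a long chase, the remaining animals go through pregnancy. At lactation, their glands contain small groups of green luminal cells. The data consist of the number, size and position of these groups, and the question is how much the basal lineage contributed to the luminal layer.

A Cre reporter records that recombination happened in a cell or its ancestor, but it does not record when. K14-rtTA/TetO-Cre can label luminal cells during pregnancy without doxycycline. Because brief expression leaves a permanent mark, clean virgin glands, a long chase and absent K14 staining cannot exclude this leak.

Let I be the mean number of luminal clones per unit of epithelium in induced mice. It includes B clones from pulse-labeled basal cells, P from rare luminal cells labeled during the pulse, and L from recombination without doxycycline. When clones are sparse enough to remain separate,

I = B + P + L.

Reading every clone as basal progeny assumes that P and L are zero, yet L alone could explain a scattering of small clones. In mice that never receive doxycycline, B and P vanish. Their mean density U therefore estimates L, giving

I − U = B + P.

The procedure follows from these terms.

1. Measure U in never-induced mice carrying all three transgenes, at the same reproductive stage and parity. This matters most, because virgin controls miss labeling that arises in pregnancy. Evidence for the leak is limited and its mechanism is unknown, so measure it for each driver in your colony.
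2. Score both groups identically, including clone sizes and labeled luminal fractions. Use mice as replicates. The standard error of I − U is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of mice.
3. Inspect neighboring basal cells. Absence of labeled neighbors favors luminal recombination, while their presence says little if most basal cells are green.
4. If an excess remains, test it by labeling luminal cells almost completely with K8-rtTA and looking for dilution through pregnancy, separately in ducts and alveoli. If the labeled fraction falls, exclude expansion of luminal cells that escaped labeling.

Until U is known, report the clones as probable leak that does not establish basal origin.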